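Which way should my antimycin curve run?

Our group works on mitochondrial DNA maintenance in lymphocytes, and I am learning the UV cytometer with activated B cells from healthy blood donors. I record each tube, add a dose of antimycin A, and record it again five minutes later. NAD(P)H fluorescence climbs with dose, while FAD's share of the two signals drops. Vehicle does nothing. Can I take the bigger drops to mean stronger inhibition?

You can, up to the point where the response saturates. The direction becomes doubtful with long-standing defects: mouse B cells that replicate mitochondrial DNA poorly can have low NAD(P)H and a high FAD share. Labs disagree about that effect, so test it if you move on to mutants. Here, each tube is compared with itself five minutes earlier, and a sudden block makes NADH build up as expected. Compute FAD/(NAD(P)H+FAD) from the medians, subtract each tube's starting value, and plot that change against dose.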